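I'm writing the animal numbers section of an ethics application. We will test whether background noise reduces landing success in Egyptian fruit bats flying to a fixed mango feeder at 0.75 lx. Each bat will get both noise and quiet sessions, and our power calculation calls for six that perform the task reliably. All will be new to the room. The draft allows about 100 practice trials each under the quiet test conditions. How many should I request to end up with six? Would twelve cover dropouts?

Revise the practice conditions before you settle on a number. If naive bats start at 0.75 lx, even twelve may give you few or no usable animals in that many trials. This species can find a familiar perch in such light but may struggle to learn its location there, probably because it maps a new room mainly by eye. Write lit training into the application, followed by dim retraining, as follows.

1. Introduce the bats at about 28 lx, with the feeder perch in its permanent, precisely marked place. Distribute mango they cannot reach as an odour control, and allow free flight until they find the food.
2. Run lit trials from changing release points, resting bats for three minutes after landings. Require 80% success on two days in a row.
3. Reduce the light to 0.75 lx in the otherwise unchanged room, and require the same score again. Make the duration depend on performance, since bats with little lit practice may transfer slowly.
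4. Begin the noise comparison only when a bat has passed in dim light. List further lit practice and gradual dimming as untested fallbacks.

Define success to include landings after several passes, and log direct ones separately. Otherwise the extra circling in dim light could cost you competent animals. Check that your power calculation assumes a quiet baseline near 80%.

Then request six plus a small reserve, with a review after the first few have completed both stages. The evidence is too sparse to supply a dependable dropout rate, or to show that dim learning is impossible, so let those first animals determine whether you use the reserve.

Finally, memory or remaining vision could sustain landings even if noise impairs sonar. Include a small feeder shift on at most one mid-session trial per day, and look for flights or clicks directed at the old location. Avoid describing the task as learned or performed without sight.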